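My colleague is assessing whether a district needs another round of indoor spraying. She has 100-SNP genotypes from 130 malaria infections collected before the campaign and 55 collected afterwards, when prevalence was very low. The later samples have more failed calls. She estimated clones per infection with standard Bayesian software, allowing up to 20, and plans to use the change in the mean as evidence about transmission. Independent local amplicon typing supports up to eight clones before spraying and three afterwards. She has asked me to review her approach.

The spraying recommendation should wait until the clone counts are refitted. With THE REAL McCOIL's categorical method, a cap of 20 at low transmission can give very high estimates to single-clone samples that have no heterozygous calls. Many missing or minor-allele calls increase the risk, so her later survey is especially exposed. By simple arithmetic, one single-clone sample scored as 15 would add about 0.25 to that survey's mean, which could obscure a real decline.

She should apply one rule to both surveys, setting maxCOI to the highest count credibly supported by independent local typing. That means 8 before and 3 afterwards, with M0 inside each cap. An identical generous cap does not ensure a fair comparison, because its errors can differ between surveys.

Next, she should list missing, heterozygous and homozygous minor-allele fractions beside every estimate and rerun with other caps and starting values. Homozygous samples that jump are artifacts, while strongly heterozygous samples at the cap may need more room.

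The benefit has been shown only in simulations with known maxima, and a low cap could itself exaggerate the decline. Her report should show whether the conclusion survives those reruns.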